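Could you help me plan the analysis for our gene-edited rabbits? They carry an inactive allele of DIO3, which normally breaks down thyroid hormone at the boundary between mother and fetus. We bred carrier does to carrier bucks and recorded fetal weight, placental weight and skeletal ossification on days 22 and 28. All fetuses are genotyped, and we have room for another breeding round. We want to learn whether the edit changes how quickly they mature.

Each of your measurements arises from a fetus's own genotype acting within a pregnancy that it shares with its siblings. All your pregnancies are in carriers, so even noncarrier fetuses may be off schedule, and siblings could look alike while all are abnormal.

Use the next round to mate noncarrier does to noncarrier bucks in the same weeks as more carrier pairs. Take them from the same colony, match age and parity, and cover both collection days. Base the number of does on the variation among your present litters, because extra fetuses cannot replace extra mothers.

Score the skeletons under coded labels. First compare wild types from carrier parents with wild types from noncarrier parents to find the litter-wide shift. Then compare nulls with their wild-type siblings, and add the two differences for the overall effect. Analyze each day on its own, adjusting for sex and litter size and treating litter as random.

This precaution rests on one mouse background, so let the first comparison tell you whether it matters in rabbits. If it does, reciprocal carrier × noncarrier matings or embryo transfer can help locate the cause.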